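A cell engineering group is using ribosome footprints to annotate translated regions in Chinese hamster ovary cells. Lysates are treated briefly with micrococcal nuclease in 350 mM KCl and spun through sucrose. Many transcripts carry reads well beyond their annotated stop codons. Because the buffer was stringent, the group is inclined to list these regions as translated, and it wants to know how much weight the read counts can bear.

Each count equals the number of protected sites multiplied by their chance of surviving preparation. Ignoring the small 5′UTR contribution, the 3′UTR share is Up/(Up + Cq), where U and C are 3′UTR and coding sites, and p and q are their survival probabilities.

The stringency argument assumes that salt drives p toward zero for anything untranslated. Yet 3′UTR fragments can endure salt without being translated. Digestion is what lowers p faster than q. Since high salt may restrain the nuclease, a brief digest at 350 mM should yield a larger share than either a 100 mM digest or a heavier one.

Laboratories disagree about this effect, so test it. Titrate enzyme on split lysate at both concentrations, and plot 3′UTR reads over all mRNA reads against digestion, judged by gradients, fragment lengths and 18S rRNA content.

Then inspect the reads. Short fragments that taper past downstream stops argue against readthrough. For annotation, obtain reading frames from a lower-salt RNase I library, because salt resistance alone cannot establish translation.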